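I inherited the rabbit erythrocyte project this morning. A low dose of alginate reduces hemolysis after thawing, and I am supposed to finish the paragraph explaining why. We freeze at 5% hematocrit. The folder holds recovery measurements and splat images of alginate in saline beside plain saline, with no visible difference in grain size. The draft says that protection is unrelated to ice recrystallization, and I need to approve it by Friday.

What was actually in those drops? None contained erythrocytes, although every protected vial did. Cells can change a polymer's behavior, so all I can write today is that alginate alone showed no detectable inhibition and that activity with cells is untested.

I need saline, alginate, washed cells, and alginate plus washed cells. The cells-only group will reveal simple obstruction. I'll keep the protective dose and match hematocrit at 5%, then at 2% and 8%.

I'll drop 6 μL from 1.5 m onto a −78 °C slide and anneal for 20 minutes at −8 °C. My G will be the mean size of the ten largest grains per field under polarized light, from three independent preparations.

If G(alginate + cells)/G(cells) falls clearly below both one and G(alginate)/G(saline), I have cell-dependent inhibition, which I'll check in sucrose sandwiches. Even then, I can only say it may contribute to protection. The precedent is thin, and alginate may do nothing. If the combination is inactive at 5%, our draft stands on much firmer ground.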